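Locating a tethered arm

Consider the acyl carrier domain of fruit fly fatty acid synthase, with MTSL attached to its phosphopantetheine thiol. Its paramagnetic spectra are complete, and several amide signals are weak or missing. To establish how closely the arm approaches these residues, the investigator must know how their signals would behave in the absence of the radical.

The reference is best made in the same tube. Add fivefold excess ascorbic acid, incubate for two hours at 25 °C, and recheck the pH. When the returning signals stop growing, remeasure and calculate Γ₂ = R₂(paramagnetic) − R₂(reduced).

Reduction adds only a hydrogen atom. The acetylated analogue ATSL, by contrast, can confine the arm to two persistent states that mass spectrometry cannot distinguish. Key peaks then split, and using either component exaggerates distances. How widely this occurs is unknown, so compare every reference with the holo spectrum and reject any showing doubled peaks.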